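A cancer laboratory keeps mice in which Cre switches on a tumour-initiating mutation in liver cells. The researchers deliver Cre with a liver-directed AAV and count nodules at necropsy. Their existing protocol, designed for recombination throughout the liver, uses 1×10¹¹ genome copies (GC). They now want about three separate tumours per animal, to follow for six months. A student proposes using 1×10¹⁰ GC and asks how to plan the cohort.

**1. Why might a tenfold reduction be inadequate?**

The original dose aims to reach nearly every hepatocyte. A tenth could still reach millions, whereas three tumours require only three successful initiating events. The necessary dose may be orders of magnitude lower.

**2. How should the dose be chosen?**

Pilot widely spaced dilutions, recording whole-liver counts and survival. Where nodules are separately countable, estimate c = dose/mean count, then use dose = 3c. Check that dose at six months, because proportionality is only an approximation.

Brain arteriovenous malformations illustrate the scale. In P5 Cdh5-CreERT2 mice given Cre-dependent AAV-PHP.V1-KRAS(G12D), c is tentatively 1.6×10⁷ GC. About 3×10⁷ GC therefore gives two lesions and adult survival, while 1×10⁹ gives around 60. The liver model needs its own value of c.

**3. How many mice will provide twelve tumour-bearing survivors?**

With a Poisson mean of three, the fraction bearing tumours is 1 − exp(−3), or 0.95. Assuming 80% survival, enrol 12/(0.80 × 0.95), or 16 mice, plus a margin. Revise these assumptions after the pilot.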